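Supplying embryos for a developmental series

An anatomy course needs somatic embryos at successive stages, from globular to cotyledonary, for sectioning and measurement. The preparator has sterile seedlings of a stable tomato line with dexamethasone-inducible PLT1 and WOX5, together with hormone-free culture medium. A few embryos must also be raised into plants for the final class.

Inducer usually goes into the medium, but here that supplies only the first stage, because the plentiful globular structures develop no further. Local delivery produces a smaller crop capable of becoming plants.

Solidify 10 µl droplets of sterile 1.6% alginate in 1% calcium chloride. Equilibrate them first in liquid medium and then with 10 µM dexamethasone added. Position one on each young leaf's upper side, keeping the agar inducer-free. Begin sampling around week four, and raise some cotyledonary embryos without dexamethasone. As yields are not established, rehearse before term.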